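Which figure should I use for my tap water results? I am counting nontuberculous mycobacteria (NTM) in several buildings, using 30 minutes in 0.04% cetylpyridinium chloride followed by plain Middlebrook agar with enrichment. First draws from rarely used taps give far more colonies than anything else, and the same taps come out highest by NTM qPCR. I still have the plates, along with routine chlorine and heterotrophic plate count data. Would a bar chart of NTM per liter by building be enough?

**Best answer:** Colonies on these plates include any competitors that survived decontamination, and in microbe-rich water they can exceed 90% of the total. Your tallest bars may therefore be the least reliable. Matching qPCR cannot vouch for them, because stagnation can boost both groups.

Check your heterotrophic counts, treating thousands per milliliter as a rough warning. Randomly pick at least 10% of each sample's colonies, identify them by MALDI-TOF with a mycobacterial extraction and library, and multiply that sample's count by NTM isolates ÷ isolates analyzed. Chart both counts, flagging overgrown cultures, which can conceal NTM.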